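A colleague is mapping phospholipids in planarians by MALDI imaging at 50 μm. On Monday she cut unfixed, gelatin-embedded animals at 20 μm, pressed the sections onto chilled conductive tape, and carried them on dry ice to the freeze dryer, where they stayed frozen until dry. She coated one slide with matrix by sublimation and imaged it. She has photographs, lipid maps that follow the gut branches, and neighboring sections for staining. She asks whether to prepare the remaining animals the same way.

Keep the sections frozen until they are completely dry, exactly as she did on Monday. That step does the most to preserve both the anatomy and the positions of the lipids, and her preparation can go ahead unchanged.

Unfixed planarian sections do have a drying problem when they are rinsed, as for peptide imaging, and then left under nitrogen or in a desiccator. They crack, probably because the retreating liquid surface pulls on the walls of tiny pores. Supercritical CO₂ drying is useful in that situation. Her sections, however, go from the cryostat to the freeze dryer without being rinsed or thawed. The ice leaves as vapor, so there is no liquid surface to pull on the tissue. Adding isopropanol and CO₂ could also extract the lipids she wants to measure.

For the remaining animals, she should follow these steps.

1. Cut at 20 μm and mount on chilled conductive tape, saving neighboring sections for a nuclear stain.
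2. Move the slides on dry ice in a covered container to limit frost.
3. Freeze-dry them on a prechilled block, applying vacuum promptly so that they cannot thaw.
4. Let the dried slides reach room temperature before exposing them to room air, so that moisture does not condense on them.
5. Photograph each section and note any folds or knife marks.
6. Sublime the same amount of matrix as before, calibrate the instrument, and acquire at 50 μm with the same settings.
7. Align the maps with the photographs and stained neighbors, checking that the signals follow the anatomy and stay within the tissue.

Once those routine checks are passed, she can read the pattern along the gut as an ordinary lipid distribution.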